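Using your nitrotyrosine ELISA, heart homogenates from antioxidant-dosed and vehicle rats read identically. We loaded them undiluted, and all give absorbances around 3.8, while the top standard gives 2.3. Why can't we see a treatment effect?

Your samples are reading above the assay's range, so any treatment difference would be hidden. An absorbance of 3.8 is well beyond the top standard and near the ceiling of most plate readers. These readings can't be extrapolated, and the samples need rerunning diluted.

First, test a pool from each group at 1:5, 1:20, 1:80 and 1:320 in the kit's sample diluent. Choose a dilution near the middle of the curve, where neighboring dilutions give corrected concentrations within about 20%. Then equalize total protein, run every sample in duplicate with fresh standards, and report nitrotyrosine per mg of protein. Spin the homogenates at about 10,000 g for 10 minutes at 4°C beforehand, since debris adds background.

If the signal doesn't fall in proportion once it is on scale, or stays high throughout, suspect matrix background. Heart contains heme proteins with peroxidase activity, as well as endogenous biotin, which matters with streptavidin detection. Sample wells run without detection antibody will reveal either. Thorough washing and perfusing future hearts with saline can help, and a spiked sample should give roughly 80 to 120% recovery.

If the groups still match within range, check that vehicle hearts read above healthy controls, since the antioxidant needs an elevation to reduce.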